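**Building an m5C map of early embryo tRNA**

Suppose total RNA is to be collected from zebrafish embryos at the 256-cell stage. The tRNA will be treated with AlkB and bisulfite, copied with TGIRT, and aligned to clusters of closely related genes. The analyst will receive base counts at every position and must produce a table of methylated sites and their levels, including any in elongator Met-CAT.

A hasty table would list Met-CAT position 20 as m5C, then raise its level to allow for members that have no cytosine there. Both moves could be wrong. The cluster does retain C at this position, but it contains C20 and U20 transcripts, and which of them supplies the signal is unresolved.

Misread U20 is the likely source. Several zebrafish clusters show AlkB-resistant misincorporation at positions 20, 20a and 20b without any bisulfite treatment, probably owing to acp3U. TGIRT often inserts G at such sites, which appears as C in the read. Genuine m5C and incomplete conversion nevertheless remain possible.

With other miscalls ignored, retention is approximately f·m + (1−f)·e. Here f is the proportion of transcripts encoding C, m is the fraction of those resisting conversion, and e is the frequency with which U members read as C. Division by f is justified only when U members have been shown to read almost entirely as T. Measure this in the cluster and sample concerned, because position 20 misincorporation can vary about twofold between materials such as ovary and eggs.

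The most important step comes before any calling: tabulate the base encoded by every expressed member. Positions with only C can be scored normally, with attention to poorly converted stems and over-trimmed leading Ts. Positions with both C and U receive neither an m5C call nor a dilution correction until their Cs are traced.

To trace them, one option is to divide the embryo RNA among untreated, AlkB-only and AlkB-plus-bisulfite libraries. First try distinguishing members by features that survive conversion, such as an A/G difference elsewhere in the read. Never use the queried base or another C/T difference. Then count Cs at the site in each group.

Enter the site as an artefact if U members show C without bisulfite and are the only ones showing it afterwards. If C members retain C beside converted cytosines, check for residual m3C and seek independent validation. If the members cannot be told apart, enter "unresolved C retention" and leave the methylation level blank.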